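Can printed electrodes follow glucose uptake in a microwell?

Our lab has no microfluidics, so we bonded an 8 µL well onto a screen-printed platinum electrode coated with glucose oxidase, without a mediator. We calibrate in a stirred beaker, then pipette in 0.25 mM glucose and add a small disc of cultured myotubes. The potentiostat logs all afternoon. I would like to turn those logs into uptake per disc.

Best answer: An electrode of this type reports hydrogen peroxide, including any left over from glucose oxidized earlier. Your beaker disperses that product, whereas your well may hold it for hours. The reading can even climb as the cells feed, so the beaker slope could badly understate uptake.

Test this over a whole afternoon, using cell-free wells and a second electrode coated with enzyme-free hydrogel. Accurate blanks, after evaporation correction, and negligible enzyme-free current mean you can calibrate directly, as some setups allow.

If peroxide is prominent, work from the decay rates:

1. Fill a well with peroxide alone and measure its clearance constant, kP.
2. Track volume during cell runs and multiply baseline-subtracted current by V(t)/V0.
3. Fit a·exp(−kP·t) + c·exp(−kt), where k describes glucose depletion.
4. Remove the sensor's own consumption: kS ≈ k − S/(F·V0). Here S is your slope and F is Faraday's constant, assuming a thin film collecting half its peroxide.
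5. Multiply kS by the starting moles of glucose for initial uptake.

This presumes good mixing and first-order uptake. It is unproven in your geometry, so measure final glucose independently.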